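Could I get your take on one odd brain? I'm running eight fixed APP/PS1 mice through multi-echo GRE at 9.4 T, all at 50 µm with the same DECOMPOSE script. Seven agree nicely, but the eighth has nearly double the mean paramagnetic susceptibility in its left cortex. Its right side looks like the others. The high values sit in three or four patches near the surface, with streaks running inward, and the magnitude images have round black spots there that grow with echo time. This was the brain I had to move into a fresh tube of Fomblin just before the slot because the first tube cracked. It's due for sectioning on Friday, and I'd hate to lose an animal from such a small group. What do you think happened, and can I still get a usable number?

Those are almost certainly air bubbles trapped on the cortex during the tube change. Air is paramagnetic relative to tissue, giving black spots that bloom with echo time and streaks in the susceptibility map. The tissue should be fine.

The best fix is a rescan before Friday. Submerge the brain in Fomblin, roll it gently, and sweep the left surface with a soft brush. Apply a mild vacuum for 15 to 30 minutes, close the tube without headspace, and let it settle, ideally overnight. Scan at the same temperature as the others, running a few minutes of coarse, long-echo GRE first. If the spots have moved or vanished, they were air. Any that persist inside the tissue deserve a Perls stain for bleeds.

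If you can't get a slot, mask the voids on the last echo, add a margin of three to five voxels, and rerun from background field removal onwards. Cutting patches out of the finished map leaves the streaks behind. Accept the result if it stays stable as you widen the margin.

Failing that, use the right cortex for all eight animals, after checking that the two sides agree in the other seven. APP/PS1 pathology is broadly symmetric, so you can keep this mouse and simply report the change.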